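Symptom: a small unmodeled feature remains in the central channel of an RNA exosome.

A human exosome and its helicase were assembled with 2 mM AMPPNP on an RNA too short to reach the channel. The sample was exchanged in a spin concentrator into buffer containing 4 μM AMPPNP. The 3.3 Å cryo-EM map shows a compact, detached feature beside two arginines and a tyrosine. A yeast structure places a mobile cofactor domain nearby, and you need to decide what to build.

Try AMPPNP first. The short RNA leaves stacking surfaces and basic residues free, and these were exposed to millimolar nucleotide. Going by the last buffer and the yeast model overlooks that exposure and favors a functional explanation for a likely artifact.

1. Write down every reagent at its peak concentration. Estimate what remained as C = C_buffer + f × C_assembly, where f is the fraction of the final volume carried over. If f were 0.02, your 4 μM would really be 44 μM. Do not dismiss binding using C/(C + Kd), which requires equilibrium and a known affinity.

2. Trace the RNA to confirm that the feature lies in the stretch left empty.

3. Size it against a nucleotide elsewhere in the map. AMPPNP is about 0.5 kDa, while a 70-residue domain is about 8 kDa and should show secondary structure. If the feature is domain-sized or joins a chain, test protein or RNA first instead.

4. Otherwise, fit AMPPNP, even if the helicase already holds a copy. Look for a flat base against the tyrosine and phosphates near the arginines or magnesium. Then try other additives and ions, refining each against one half-map and checking against the other.

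5. Before considering the yeast domain, check that it is conserved in the human protein. Similar cores can carry very different extensions.

6. Compare related maps at the same resolution. The feature should require both AMPPNP and an empty channel.

7. If the fit holds, describe it as consistent with AMPPNP, probably from reconstitution at 2 mM, and attach no mechanism to it. Leave it unbuilt if it is ambiguous.

Evidence for this kind of retention is thin, and its frequency and mechanism are unknown. A preparation that omits or replaces AMPPNP is the direct check.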